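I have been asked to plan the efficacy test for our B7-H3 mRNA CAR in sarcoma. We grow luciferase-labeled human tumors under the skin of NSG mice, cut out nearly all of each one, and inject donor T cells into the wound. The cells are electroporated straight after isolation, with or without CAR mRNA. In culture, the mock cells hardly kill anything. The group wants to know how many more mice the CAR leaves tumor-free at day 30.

I cannot assume the controls will relapse. Against a tiny remnant, locally injected unexpanded human T cells can clear roughly 80–100% of tumors without a CAR, leaving almost nothing to improve at day 30. Their effect tends to start after the first week, so I will image after surgery and on days 2, 4, 6 and 8. My primary endpoint will be the change in log bioluminescence against same-donor mock cells. This expectation rests on limited glioblastoma evidence, so I will pilot the timing in sarcoma and try five days of expansion to reduce background clearance.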